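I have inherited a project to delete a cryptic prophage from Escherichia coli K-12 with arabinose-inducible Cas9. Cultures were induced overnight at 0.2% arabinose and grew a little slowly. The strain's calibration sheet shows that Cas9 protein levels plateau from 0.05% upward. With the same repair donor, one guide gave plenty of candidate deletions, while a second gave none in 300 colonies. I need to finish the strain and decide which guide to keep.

Before I drop a guide, I should ask whether it had enough Cas9. That becomes a concern when toxicity has forced someone to hold the inducer low so that cultures keep growing. In that case I would try about five times the growth-arresting concentration for one generation, then let the cells recover on plates without inducer.

Here, though, Cas9 levels stop rising at 0.05% arabinose, and the cultures received four times that. The promoter was already saturated. More arabinose would make no more Cas9, so a stronger pulse has nothing to offer, and I can read the screen in the ordinary way.

Finding nothing in 300 colonies puts the second guide below roughly 3/300, or 1%, at full induction. It might have some activity, but it is not worth chasing when the first guide readily gives candidates with the same donor.

I will keep the first guide and the current induction. Next I will streak out several candidates, run PCR from outside the homology arms, sequence the junctions and freeze a confirmed clone.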